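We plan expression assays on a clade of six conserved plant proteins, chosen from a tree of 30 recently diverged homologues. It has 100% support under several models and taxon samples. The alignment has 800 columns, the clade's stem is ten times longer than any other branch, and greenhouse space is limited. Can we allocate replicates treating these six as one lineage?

Choosing a group by its score is risky when an incidental trait could have earned that score. With conserved proteins, the trait would be slowness: faster lineages attract each other, probably leaving slow ones clustered by ancestral residues. That needs a short stem, whose few real changes can be outweighed by chance matches among much longer branches.

Your proportions are the reverse. The stem dwarfs every other branch, so many substitutions separate your six from the rest, and these recently diverged neighbours have had little opportunity to converge. This is where ordinary support is dependable. Treat the six as one lineage, and allocate replicates according to assay variability and the space you have.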